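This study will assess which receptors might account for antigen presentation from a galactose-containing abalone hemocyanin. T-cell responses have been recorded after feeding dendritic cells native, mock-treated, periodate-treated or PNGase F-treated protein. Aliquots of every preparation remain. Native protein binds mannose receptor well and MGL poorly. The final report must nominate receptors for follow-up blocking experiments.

Oxidation of complex glycans is incomplete, because residues lacking vicinal diols, including 3-substituted galactose, resist periodate. Coding preparations as having or lacking sugars would therefore conceal opposing changes in receptor binding.

**Primary analysis.** We will measure each receptor separately and subtract mock-treated from treated binding, allowing changes in either direction. These differences will be compared with the T-cell responses.

**Expectations.** Mannose receptor binding should decline under both treatments. MGL binding should increase with periodate and remain similar with PNGase F. Exposure of resistant inner residues is only a proposed mechanism, so a periodate dose series will check the direction for this protein.

**Verification.** We will profile immobilized preparations with labeled lectins. An MGL gain will count as sugar-mediated if it survives aldehyde reduction, is suppressed by EDTA and GalNAc, and is absent with unrelated Fc-tagged receptors and an oxidized nonbinding glycoprotein.

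**Decision.** Presentation that persists or improves after oxidation will not be classed as glycan-independent. If it accompanies a verified MGL gain, we will nominate MGL for blocking with the oxidized carrier.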